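When a barrier keeps an applied agent from its target, the target seems scarce or unresponsive, and the best-shielded samples are underestimated most.

Consider a chemical that stops a transporter binding its ligand by modifying a site facing the cell's interior. Even in large excess it may inhibit only partly, because the membrane admits too little. Adding sufficient detergent reveals the full effect.

Consider also a radical used to amplify magnetic resonance signals from fungal walls. Stirred with intact fungus, it can leave those signals unchanged, probably because it is excluded from the compact wall. Thorough grinding in the same solution produces the amplification.

**Exercise**

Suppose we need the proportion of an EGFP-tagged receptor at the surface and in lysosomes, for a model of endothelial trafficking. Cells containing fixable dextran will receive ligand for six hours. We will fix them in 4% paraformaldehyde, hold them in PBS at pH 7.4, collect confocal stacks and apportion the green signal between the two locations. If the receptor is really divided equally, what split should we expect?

**Solution**

The two pools are unequally sheltered. Surface receptor already has its tag in near-neutral surroundings, whereas tag inside lysosomes depends on the buffer to relieve acid quenching. The buffer thus stands where the chemical and radical stood, and the lysosomal membrane is the barrier. Persistent acidity has not been demonstrated, but lysosomal GFP can be undetectable after fixation and neutral storage. Expect a split skewed toward the surface, perhaps entirely. The model would then exaggerate recycling, or treat the unseen pool as degraded.

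The cells must be permeabilized at neutral pH before either interpretation is allowed. Follow the transporter example, since ground cells cannot be mapped. Incubate one set of fixed dishes in 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, leaving a matched set untreated. Acquire both identically, subtract background, and define lysosomes by dextran in each. If lysosomal GFP rises, take the proportions from the permeabilized set, noting that they omit any tag already digested.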